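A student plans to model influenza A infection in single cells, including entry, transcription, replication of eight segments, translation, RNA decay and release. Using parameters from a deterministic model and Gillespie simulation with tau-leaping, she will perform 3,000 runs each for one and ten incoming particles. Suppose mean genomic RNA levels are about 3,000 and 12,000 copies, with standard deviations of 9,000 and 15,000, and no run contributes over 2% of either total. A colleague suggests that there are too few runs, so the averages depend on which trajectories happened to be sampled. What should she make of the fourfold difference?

You can size your colleague's concern directly from the numbers. Individual runs vary enormously, but the uncertainty in a mean is the standard deviation divided by the square root of 3,000, which is about 55. That gives standard errors of roughly 165 copies for one particle and 275 for ten. The 9,000-copy difference has a standard error near 320, so it is about 28 times the sampling noise.

That calculation could mislead if a handful of explosive trajectories carried the averages. Here, removing the largest run would change either mean by at most about 2%. Even if only roughly a tenth of single-particle runs were productive, around 300 would support that mean. An unseen class occurring once in a thousand runs would need about nine million copies per run to close the gap, at least fifty times the largest single-particle result allowed by the 2% limit. Nothing suggests such a tail.

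Tau-leaping raises a separate issue, because more runs cannot remove a bias from oversized steps. It matters most early, when losing a single segment can abort infection. Standard implementations treat these low-copy reactions exactly and leap only when numbers are larger, so the error should be far below fourfold. Comparing with a tighter step tolerance would check her implementation.

She should accept the difference as a real prediction of the model, with a ratio of about 4 and a rough 95% interval of 3.5 to 4.5. Three thousand runs are ample for this comparison. The large standard deviations describe variation among simulated cells, and the means include failed infections, so the difference may reflect more cells succeeding as well as more RNA per productive cell. Whether real cells behave this way depends on the model's assumptions and parameters.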